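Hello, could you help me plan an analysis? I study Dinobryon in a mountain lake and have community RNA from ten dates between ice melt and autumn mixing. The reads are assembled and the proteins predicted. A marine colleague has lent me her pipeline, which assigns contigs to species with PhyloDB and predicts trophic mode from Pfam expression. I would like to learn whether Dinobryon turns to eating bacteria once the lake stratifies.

I would run that pipeline twice, once with PhyloDB and once with EukProt. If a reference represents your lake population poorly, expressed genes will be left out of its bin, and this alone may decide whether you see a switch. Deeper sequencing will not repair that.

Begin by looking up your species in both databases. Add freshwater transcriptomes where coverage is missing, remembering that putting the same one in both weakens the comparison. Hold the search settings constant, use the model's own features and training scaler, and classify only sufficiently complete bins.

Next, line up the calls by date. Wherever they conflict, inspect which contigs and model features differ, and leave the answer open.

Then add up transcripts per million per KEGG pathway in each bin. See whether digestion, fatty acid degradation and autophagy rise relative to photosynthesis and carbon fixation. A heterotrophic call alongside active photosynthesis genes could conceal mixotrophy.

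Propose a shift only if both runs and the pathways agree, and confirm it with labelled prey. Evidence for database-driven reversals is limited to a few marine cases, so your paired runs will show whether Dinobryon is affected.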